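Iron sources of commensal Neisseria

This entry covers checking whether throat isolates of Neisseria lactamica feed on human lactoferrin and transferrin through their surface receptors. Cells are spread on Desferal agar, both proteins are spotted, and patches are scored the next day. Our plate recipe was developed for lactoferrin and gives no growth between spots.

The recipe was developed for the protein that holds iron more tightly. Transferrin may feed receptorless cells on those same clear plates.

1. Titrate Desferal against wild type and each protein's receptor knockout, because thresholds may differ between proteins and species.
2. Keep levels where the knockout fails while wild type thrives, since only these demonstrate receptor dependence.
3. Score isolates comfortably above that range's minimum, beside the knockout, to catch any bypass.
4. Recheck negatives at the minimum, because heavy chelation can make accessory transporters indispensable.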